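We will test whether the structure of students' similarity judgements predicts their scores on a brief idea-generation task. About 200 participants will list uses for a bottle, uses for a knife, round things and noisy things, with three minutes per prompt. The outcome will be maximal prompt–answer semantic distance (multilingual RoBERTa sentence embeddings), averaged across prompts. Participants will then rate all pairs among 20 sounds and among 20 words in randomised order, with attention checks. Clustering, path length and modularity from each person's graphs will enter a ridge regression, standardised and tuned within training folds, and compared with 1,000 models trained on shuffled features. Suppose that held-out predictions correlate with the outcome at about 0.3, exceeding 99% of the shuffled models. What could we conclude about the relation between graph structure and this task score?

If this result misled you despite clean controls, I would look first at scoring, which shuffling cannot validate. RoBERTa distance may capture originality imperfectly, and a maximum tends to rise with the number of answers. That matters for claims about creativity, but your question concerns this score. The graphs come from separate ratings that never pass through the embedding model, so arbitrary embedding errors would tend to weaken prediction rather than create it.

The other place I would look is graph construction, because weighted clustering and path length can partly reflect how generously someone rates similarity. To explain the whole result, that habit would itself need to correlate at roughly 0.3 with an automatically scored writing task. That is possible, but the tasks share no rating scale to make it automatic. Comparing against a model using rating mean and spread would show what the arrangement of edges adds.

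With scaling and tuning confined to training folds, you can conclude that these graph measures modestly predict this task score in held-out students, accounting for roughly 9% of its variance, with a permutation p of about 0.01 or less. That association stands, although it does not establish causation or prediction of creativity generally.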